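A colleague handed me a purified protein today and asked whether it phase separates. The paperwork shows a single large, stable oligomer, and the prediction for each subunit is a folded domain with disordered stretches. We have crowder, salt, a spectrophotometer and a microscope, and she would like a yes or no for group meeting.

I could add crowder straight away, but I could not trust a no. The disordered stretches may be folded into the oligomer, leaving particles that merely stick together. I need to test free subunits.

So I begin with a urea series, watching light scattering for dissociation and circular dichroism for survival of the core. Losing a little helix is expected. I take the least urea that works, as more would suppress droplets. If unfolding precedes dissociation, or condensation depends on the oligomer, this plan does not apply.

The protein goes into urea first, and crowder and salt follow without diluting urea below that level. With premix fraction f, the second solution needs (final urea − f × premix urea)/(1 − f). Equal volumes at 4 M and 2 M would hold 3 M.

I will judge by microscopy, since aggregates are cloudy too, and include buffer-only, urea-only and urea-free crowded samples. An assembly-defective mutant condensing without urea would reassure me that denaturation is not responsible. My yes would mean only that the protein can condense.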